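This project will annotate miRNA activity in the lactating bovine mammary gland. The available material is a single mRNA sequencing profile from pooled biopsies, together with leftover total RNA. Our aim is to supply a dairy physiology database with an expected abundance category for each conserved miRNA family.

**Categories.** Families will be annotated as "candidate abundant" or "no detected repression." We will assign no "scarce" category, because within a profile, raised targets do not indicate detectably less miRNA than unshifted targets. Raised sets tend to carry longer, GC-poorer 3′UTRs, so their position may reflect the genes themselves.

**Scoring.** We will retain genes above median expression and seed families with more than 50 conserved predicted targets among them. All retained predicted targets will form the background. Each family will receive one-sided Wilcoxon rank sum and Welch tests for lower log expression, plus the ratio of its target counts below and above the background median. Candidates must satisfy two of three criteria: Wilcoxon p < 0.1, Welch p < 0.1, or membership in a similarly sized list of top ratios.

**Verification.** The approach is only modestly accurate in mice and humans, so cattle need their own check. We will measure miRNAs by RT-PCR and compare lowered and raised groups separately with the unshifted group, since lowered sets alone could generate an overall correlation. We will also compare 3′UTR length and GC content across groups.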